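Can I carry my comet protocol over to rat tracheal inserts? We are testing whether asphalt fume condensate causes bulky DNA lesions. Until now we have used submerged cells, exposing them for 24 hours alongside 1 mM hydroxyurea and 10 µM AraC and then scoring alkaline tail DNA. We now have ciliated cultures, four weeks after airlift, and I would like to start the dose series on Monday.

Reusing the monolayer recipe is customary, but in differentiated bronchial cultures it damages vehicle controls, which can obscure a response. Your inserts may behave similarly, so titrate downward first. Try 0, 0.125, 0.25, 0.5 and 1 mM basal hydroxyurea, with AraC at one hundredth of each concentration, for 24 hours. Test every pair with vehicle and with apical benzo[a]pyrene at 0.57 µg/cm². Keep a nontoxic pair that reveals benzo[a]pyrene while controls stay near 20% tail DNA. The leading candidate is 0.25 mM/2.5 µM, though only your pilot can establish that for rat trachea.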